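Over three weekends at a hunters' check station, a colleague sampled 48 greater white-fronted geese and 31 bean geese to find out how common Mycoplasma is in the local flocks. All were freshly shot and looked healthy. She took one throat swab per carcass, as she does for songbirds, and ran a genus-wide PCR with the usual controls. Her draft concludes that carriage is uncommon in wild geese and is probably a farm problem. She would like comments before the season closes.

The conclusion does not follow, because the cloaca was never sampled. Throat swabs suit the airway mycoplasmas of many birds, but goose mycoplasmas are chiefly found in the cloaca and reproductive tract, and healthy wild geese can commonly carry them there. Testing the throat alone may overlook nine tenths or so of the carriers that cloacal swabs would reveal. Broad primers and good controls cannot make up for this.

She should withdraw the remarks about rarity and farms, and return to the station while carcasses are still available. With permission, she should swab both sites on each new bird. If only one swab is allowed, it should be cloacal.

For that sample, she should gently insert a sterile synthetic swab 1–2 cm through the vent and rotate it on the lining, since faeces alone are not the target. Following ordinary practice, it goes into a PCR-compatible preservative, stays cool, and is frozen at −20 °C or colder that day.

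The genus-specific 16S rRNA screen needs an internal amplification control to expose inhibition by faeces. Positives then go to species PCRs, with M. anserisalpingitidis taking priority over M. anseris, M. anatis and M. cloacale. A sizeable minority may match none of the four. Their 16S products should be sequenced, as they may represent an unnamed goose Mycoplasma. Sequencing part of rpoB from a few M. anserisalpingitidis positives will verify that identification.

The revised table should give positives over birds tested for each host and site, with the existing results labelled as throat detections. Support for the site preference is still geographically narrow, and rates may shift with season or population. She can test it locally by counting the birds positive at only one site and seeing which site accounts for more. Whatever she finds, PCR alone will not justify claims about illness or spread.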